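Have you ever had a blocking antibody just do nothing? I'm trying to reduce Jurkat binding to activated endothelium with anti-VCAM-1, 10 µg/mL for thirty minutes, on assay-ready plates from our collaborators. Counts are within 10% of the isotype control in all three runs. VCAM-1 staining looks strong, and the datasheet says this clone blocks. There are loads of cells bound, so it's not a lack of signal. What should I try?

First, ask your collaborators whether "assay-ready" means fixed. Fixed endothelium can stain strongly for VCAM-1 while holding cells nonspecifically, especially if it was glutaraldehyde-treated, left unquenched or allowed to dry. If so, try 100 mM glycine for 20 minutes, wash, and block with 1% BSA for an hour. That may not undo stickiness caused by fixation itself, which varies between systems, so check the block on live cells alongside. Check too that the Jurkats sit on endothelial cells, since their VLA-4 also binds fibronectin in gaps, which anti-VCAM-1 won't prevent.

The next possibility is that your wash leaves settled cells behind, so those high counts are mostly background. Try about 50,000 Jurkats per well in a 96-well plate for 15 to 20 minutes, then wash with warm buffer containing calcium and magnesium until unstimulated wells are nearly clear, treating all wells alike.

Otherwise, the block may be incomplete or another pathway may be compensating. Keep the antibody present during adhesion and try 30 µg/mL once. ICAM-1 can contribute, although Jurkats usually rely mainly on VLA-4.

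One plate should separate these. In triplicate, compare unstimulated endothelium with activated wells given isotype, anti-VCAM-1, anti-alpha-4, anti-alpha-4 plus anti-CD18, or 5 mM EDTA in calcium- and magnesium-free buffer. Preincubate the Jurkats with the integrin antibodies at 10 µg/mL for 20 minutes. Inspect the layer afterwards, because EDTA can lift live endothelium.

If binding survives EDTA, it isn't integrin-mediated, so work on the plates and washing. If anti-alpha-4 works alone, suspect fibronectin or your VCAM-1 antibody. If only the combination works, both integrin pathways are contributing.

Should it remain unclear, test your antibody against Jurkat binding to recombinant VCAM-1, coated at about 2 to 5 µg/mL. Failure there calls for a new lot or clone. If it blocks, move to live endothelium activated overnight with 10 ng/mL TNF.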